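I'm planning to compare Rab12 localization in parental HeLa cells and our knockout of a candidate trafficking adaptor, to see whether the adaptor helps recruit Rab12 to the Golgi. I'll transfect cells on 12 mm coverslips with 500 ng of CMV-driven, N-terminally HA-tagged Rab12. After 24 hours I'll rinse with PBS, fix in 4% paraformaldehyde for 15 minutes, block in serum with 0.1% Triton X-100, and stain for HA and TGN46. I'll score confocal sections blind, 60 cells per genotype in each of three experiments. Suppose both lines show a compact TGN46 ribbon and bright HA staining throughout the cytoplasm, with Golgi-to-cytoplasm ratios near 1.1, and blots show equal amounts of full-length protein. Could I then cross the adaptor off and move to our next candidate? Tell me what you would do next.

We would be tempted to read matching ratios as no effect, so let's ask what the parental cells have shown us. At 1.1, they have almost no Golgi enrichment. If the knockout abolished recruitment entirely, we might move only to about 1.0, and scoring more cells blind would do little to rescue so small a window.

Could the lines differ in a way that conceals an effect? The compact TGN46 ribbons argue against gross Golgi disruption, and the blots argue against unequal expression or degradation. The tag is at the sensible end, since Rabs are prenylated at the C terminus. Triton can strip some membrane signal, but 0.1% after fixation is routine, and it would not be our first explanation for such bright staining everywhere.

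What about the cytoplasm we use as our reference? Rabs cycle between membranes and a soluble pool, and CMV-driven expression can outrun the machinery that prenylates and activates them. Paraformaldehyde then fixes the soluble excess in place, including within the region we outline as Golgi. Both halves of our ratio may therefore mostly measure the same soluble protein, hiding a small membrane pool that does depend on the adaptor, although results on such masking of Rab12 differ between labs. A blot of total protein cannot distinguish these pools. It is also possible that Rab12 is barely at the Golgi in these cells, and we need to tell those cases apart.

Using less DNA might help, but transient expression would still vary widely among cells. Letting soluble protein escape before fixation tests masking more directly.

So we can be confident that this result would not eliminate the adaptor, though masking remains only the leading explanation. Next we would permeabilize both lines briefly before fixation, with a typical starting condition of 0.05% saponin in a cytosol-like buffer for 30 to 60 seconds, alongside unextracted coverslips. We would check that the TGN46 ribbon survives equally in both, and compare genotypes only once parental cells show clear Golgi enrichment.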